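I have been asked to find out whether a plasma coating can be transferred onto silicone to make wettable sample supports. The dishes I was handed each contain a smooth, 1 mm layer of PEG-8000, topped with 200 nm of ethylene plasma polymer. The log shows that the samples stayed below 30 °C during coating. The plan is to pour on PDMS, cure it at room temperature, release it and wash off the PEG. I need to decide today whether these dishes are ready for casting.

My first question is what will hold the coating up when I pour. On liquid PEG-400, a millimetre would be far too deep. That liquid needs to be about 20–30 μm deep, and beyond roughly 50 μm the skin fails, probably because its folds cannot rest on the bottom.

These dishes contain PEG-8000, though, which melts at around 60 °C. It stayed solid during coating and will stay solid during the cure. The film is supported everywhere and has no liquid to sink into, so thinning the layer would gain me nothing.

I will follow the plan. I will inspect the coatings for cracks, mix and degas the PDMS, pour it gently and let it cure fully at room temperature. Then I will dissolve the PEG in water, rinse the released faces thoroughly and dry them. I will measure contact angles at several positions, alongside silicone cast on uncoated PEG and washed identically. I do not yet know how well this coating will adhere, so I will also compare their infrared spectra.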